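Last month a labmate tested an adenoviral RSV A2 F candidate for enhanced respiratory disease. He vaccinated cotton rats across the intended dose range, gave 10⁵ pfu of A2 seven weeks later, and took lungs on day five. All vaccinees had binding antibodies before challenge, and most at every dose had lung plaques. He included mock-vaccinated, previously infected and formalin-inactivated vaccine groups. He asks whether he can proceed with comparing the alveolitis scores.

Yes, he can. Matched challenge becomes uninformative when a vaccine protects virtually every animal that seroconverts, which is when a subgroup B challenge with marginal vaccination is needed. Here, most antibody-positive rats had replicating lung virus, so he already has the relevant animals and no reason to change strain or dose. He should confirm that the formalin-inactivated group has significantly more alveolitis than both negative controls, then compare his vaccinees with all three, showing protected animals separately. His conclusion will apply to this rodent model and cannot settle infant safety.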